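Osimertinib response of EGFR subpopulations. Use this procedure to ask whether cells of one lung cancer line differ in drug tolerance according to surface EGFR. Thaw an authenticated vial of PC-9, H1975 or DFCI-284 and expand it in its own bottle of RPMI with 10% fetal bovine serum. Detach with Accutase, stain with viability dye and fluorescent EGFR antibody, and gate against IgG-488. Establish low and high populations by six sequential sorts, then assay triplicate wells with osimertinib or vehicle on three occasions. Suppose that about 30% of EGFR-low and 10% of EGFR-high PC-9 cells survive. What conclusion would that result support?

I want to think about what six rounds of sorting could enrich besides low-EGFR PC-9 cells. Repeated selection can amplify a rare contaminant, and a foreign line with little EGFR would look both dim and drug tolerant. It would have to make up roughly a fifth of the low population, and be fully resistant, to lift survival from 10% to 30%. Sorting could achieve that if such cells were present, but an authenticated vial grown with its own medium bottle leaves no obvious source. Viability staining also excludes dying cells that might crowd the dim gate. I consider mistaken identity unlikely.

Next I wonder whether the antibody itself changes the response, since the high population binds more of it and some EGFR antibodies inhibit signalling. To explain a threefold difference, that effect would have to persist into assays on three occasions. Bound antibody is internalised, degraded and diluted during ordinary expansion after sorting, so I would expect little to remain.

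Growth rate could also contribute, because slower cells can look less sensitive when survival is expressed relative to vehicle. If the drug left equal cell numbers in both populations, the high controls would need about 1.6 extra doublings to produce this gap. Over a typical three-day assay, that is a large difference which would be evident in the vehicle wells. A modest difference would alter the size of the effect without removing it.

I would conclude that PC-9 contains subpopulations, separable by surface EGFR, that differ in osimertinib tolerance, with the EGFR-low population showing about threefold greater survival at the dose and duration tested. This is an association, since sorting also carries along other traits of those cells. It does not establish that low EGFR causes tolerance, that the survivors are stably resistant, or that H1975 and DFCI-284 behave the same way.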